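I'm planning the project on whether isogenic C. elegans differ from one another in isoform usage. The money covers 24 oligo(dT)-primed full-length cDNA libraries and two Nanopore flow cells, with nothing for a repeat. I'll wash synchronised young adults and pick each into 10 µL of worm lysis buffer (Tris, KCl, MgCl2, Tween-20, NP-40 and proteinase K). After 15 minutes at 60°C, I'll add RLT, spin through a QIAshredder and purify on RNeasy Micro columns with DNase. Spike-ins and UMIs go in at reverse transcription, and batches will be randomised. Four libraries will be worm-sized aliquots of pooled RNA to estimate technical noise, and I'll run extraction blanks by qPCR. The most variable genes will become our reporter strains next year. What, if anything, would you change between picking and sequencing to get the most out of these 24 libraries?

A young adult should hold ten to a few tens of nanograms of RNA, including something like a hundred million messages. Even if only a few percent survive the column and reverse transcription, that leaves millions of molecules, against perhaps half a million reads per library on MinION cells or several million on PromethION. I wouldn't expect column losses to cripple you, then. A gene at 100 reads per million will give its isoform ratio to roughly seven percentage points at the lower depth, so your candidates will be well expressed genes. Bacterial carryover matters little after washing and oligo(dT) priming, and UMIs should handle most amplification noise.

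The lysis worries me more. That buffer is designed for genotyping, and it leaves RNA hot, with magnesium, while proteinase K is still catching up with the worm's RNases. It takes very little damage to matter. One break per 5,000 bases leaves about 80% of a 1 kb transcript intact but only 45% of a 4 kb one. If worms open at different rates, their apparent ratios of long to short isoforms could differ by more than your counting error.

Your controls would miss this. The spike-ins arrive afterwards, the pooled RNA apparently skips lysis, and blanks only reveal contamination. Randomising batches won't remove damage that varies from tube to tube. You could therefore build next year's reporters around the genes most sensitive to breakage. I'm confident about that blind spot, though less sure how much damage you would actually get.

I would pick each worm straight into RLT with reducing agent, freeze it, and disrupt it mechanically, since the cuticle can resist guanidine alone. Then continue with your columns, keeping twenty worms and four pooled aliquots, with those aliquots also entering at the RLT step.

Before committing any libraries, try this on a few spare worms, checking for consistent yield and 5′ to 3′ qPCR ratios on a long transcript. Also leave out the kit's poly(A) carrier RNA. The usual 20 ng would outweigh a worm's mRNA roughly a hundredfold and compete for your primer.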